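Whenever several parts depend on one limited resource, installing another can weaken those already working. Take yeast engineered to carry enzymes on its fat droplets. Anchoring one enzyme can boost production, yet adding a second, helpful by itself, can pull production back down. They probably crowd each other off the surface. So you cannot predict a combination by adding up its solo performances.

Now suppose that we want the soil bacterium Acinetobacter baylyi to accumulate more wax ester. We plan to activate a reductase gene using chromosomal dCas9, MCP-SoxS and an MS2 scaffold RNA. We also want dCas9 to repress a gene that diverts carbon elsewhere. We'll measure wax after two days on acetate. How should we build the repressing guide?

Think of dCas9 as the droplet surface and the guides as its tenants. If the newcomer binds better, activation suffers, wax yield disappoints, and we abandon a good metabolic strategy.

With droplets, we might settle for one tenant. Here we need both, so we try to make them equals. In E. coli, ordinary sgRNA apparently beats MS2 scaffold RNA to dCas9, even without a target. Findings across labs are mixed, and our organism needs its own test. Give the repressor the activator's MS2 scaffold, and aim it downstream of its promoter, a position that still represses in E. coli despite SoxS recruitment. Then measure both transcripts. The diverting gene should fall, and a targetless replacement guide should leave reductase activation intact.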